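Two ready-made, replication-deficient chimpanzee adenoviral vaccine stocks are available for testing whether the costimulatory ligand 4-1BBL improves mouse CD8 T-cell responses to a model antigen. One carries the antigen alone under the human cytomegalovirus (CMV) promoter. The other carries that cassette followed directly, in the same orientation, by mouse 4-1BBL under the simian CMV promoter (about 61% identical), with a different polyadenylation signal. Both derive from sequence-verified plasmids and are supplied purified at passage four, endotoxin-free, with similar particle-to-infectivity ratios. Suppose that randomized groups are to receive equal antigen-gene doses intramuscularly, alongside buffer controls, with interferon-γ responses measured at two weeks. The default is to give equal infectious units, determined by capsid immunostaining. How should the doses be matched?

Equal infectious units deliver equal antigen-gene doses only if the same fraction of infectious virus carries that gene in each stock. If both stocks are intact, they should stain well for capsid and have similar particle-to-infectivity ratios. However, a virus that had lost its antigen gene would pass both tests, so the question is whether such a loss is plausible.

In the dual vector, the antigen lies between two related promoters in the same orientation. Recombination between them would delete the antigen and leave a hybrid promoter driving 4-1BBL in a packageable genome. An overall identity of 61% makes this less likely than with identical promoters, but CMV enhancers share short conserved motifs that could support rare deletions. Using different polyadenylation signals removes another repeat without affecting this one.

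A rare deletion could then expand if shedding the antigen gave a growth advantage in producer cells, and four passages provide that opportunity. Plasmid sequencing preceded this amplification, while routine purification would not reliably separate deleted from intact virions. None of the stated checks therefore excludes a mixed stock.

Deletion remains an unmeasured risk, but it would selectively underdose the 4-1BBL group, making a useful ligand look ineffective or harmful. Neither randomization nor buffer controls would expose it.

The stocks can be distinguished by digital PCR on nuclease-protected DNA, comparing antigen-gene copies with a backbone target. PCR across the dual cassette would also reveal rearrangements, which matter because extra dosing cannot correct for a large population expressing only 4-1BBL.

The doses should therefore be matched on antigen-bearing infectious units, estimated as each capsid titre multiplied by its measured antigen-to-backbone ratio. Cassette integrity should be confirmed before injection, and the dual stock rederived if it is substantially rearranged.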